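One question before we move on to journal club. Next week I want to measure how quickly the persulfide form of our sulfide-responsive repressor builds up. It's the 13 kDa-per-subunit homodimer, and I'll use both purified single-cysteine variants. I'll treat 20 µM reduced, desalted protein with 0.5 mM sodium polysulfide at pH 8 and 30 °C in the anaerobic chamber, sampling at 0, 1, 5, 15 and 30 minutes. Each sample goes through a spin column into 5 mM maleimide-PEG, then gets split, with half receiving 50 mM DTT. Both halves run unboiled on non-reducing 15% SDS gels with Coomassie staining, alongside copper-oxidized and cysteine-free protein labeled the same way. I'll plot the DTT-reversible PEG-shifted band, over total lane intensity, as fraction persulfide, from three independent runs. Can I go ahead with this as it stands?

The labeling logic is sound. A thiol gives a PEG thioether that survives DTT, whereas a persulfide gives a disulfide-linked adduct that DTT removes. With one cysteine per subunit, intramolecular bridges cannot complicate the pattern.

Each homodimer still contains two cysteines, though, and polysulfide could link them across the subunits. A buildup curve has to distinguish free persulfide from that product at the moment of sampling. Even a pure persulfide might accumulate early and then give way to a bridge, so a check at one time would not validate the rest.

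It would be natural to expect any bridged protein to show up as dimer in the labeled lanes, and nothing in the stated conditions warns otherwise. Only experiment reveals that this can fail, and the evidence so far is limited. Dimers formed by polysulfide can break during maleimide-PEG treatment and run as DTT-reversible PEGylated monomer, even when the starting sample was wholly dimeric. Plain disulfides stay intact, so copper oxidation does not control for it. Not every sulfur bridge is so labile, and two variants of one protein can dimerize to very different extents.

The plan therefore needs an unlabeled, unreduced aliquot of each variant at all five times, run unboiled alongside the labeled pair. Plot its 26 kDa dimer fraction beside the reversible PEG fraction. Where dimer is absent, the shift supports persulfide or a longer sulfur chain. Where labeling makes dimer disappear, the shift supports sulfur incorporation but cannot be reported as fraction persulfide.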